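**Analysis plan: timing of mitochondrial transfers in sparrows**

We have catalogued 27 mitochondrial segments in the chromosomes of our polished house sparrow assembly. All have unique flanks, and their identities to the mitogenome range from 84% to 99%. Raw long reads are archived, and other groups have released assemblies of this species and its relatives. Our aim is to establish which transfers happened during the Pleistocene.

An assembled insertion can sit in the right place yet carry bases from the organelle, probably introduced by abundant mitochondrial reads. Although apparently uncommon, this can turn 90% identity into 98%, cutting the inferred age to roughly a fifth. We will therefore retrieve each locus by its flanks from the independent assemblies and tabulate every copy's identity to a single mitogenome. Only loci with concordant values will proceed to dating. Copies several points above their orthologues, or lacking any comparison, will be rebuilt from flank-anchored reads or reported as unverified and possibly much older.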